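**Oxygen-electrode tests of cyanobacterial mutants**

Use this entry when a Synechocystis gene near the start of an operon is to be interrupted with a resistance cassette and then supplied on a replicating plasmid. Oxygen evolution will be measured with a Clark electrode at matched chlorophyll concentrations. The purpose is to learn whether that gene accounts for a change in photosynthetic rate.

1. Immunoblot downstream proteins in the complemented culture, alongside equally loaded wild-type, mutant and empty-vector samples. One-gene plasmids can revive a silenced neighbour's protein, which an electrode cannot reveal. The established case is Cel48F in Clostridium cellulolyticum, so check ours directly.
2. Blot even when independent transformants agree, because experience shows they can all be affected.
3. Credit the gene if sensitive blots show the relevant proteins remain absent, since they cannot then explain recovery.
4. If one returns, it may be contributing. Obtain independent evidence first, for example from an equally polar allele retaining the gene's function.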